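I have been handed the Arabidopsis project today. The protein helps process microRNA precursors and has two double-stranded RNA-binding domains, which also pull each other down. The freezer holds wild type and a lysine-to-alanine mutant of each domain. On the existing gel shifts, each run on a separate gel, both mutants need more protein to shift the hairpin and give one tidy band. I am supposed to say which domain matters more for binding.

Most people would fit the curves and take RT ln[Kd(mutant)/Kd(wild type)] straight away. But these domains stick to each other, and one that has lost its RNA might recruit more protein. That mechanism is unproven, yet a weaker binder can form a bigger complex, and one tidy band would hide it.

First I need all three on one gel, from subnanomolar to micromolar protein against trace hairpin, with low and high wild type marking its complexes. A slower mutant band would worry me.

Mobility also reflects charge and shape, so the deciding experiment is gel filtration at three or more protein concentrations across each transition. I'll immunoblot the fractions and run protein alone and RNA alone. A steady peak suggests a defined complex, while climbing mass suggests multimers. Light scattering can settle ambiguous sizes.

I'll rank domains by ΔΔG only if stoichiometries match. Otherwise I'll list apparent Kd values beside sizes and turn to isolated domains verified as monomeric, since multimers could bias affinity either way.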